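Seeing little output from yeast's ADH2 promoter, a hasty reader might decide that ethanol cannot activate it. In fact it is strong in ethanol-grown cells, but weak when minimal-medium cultures turn to ethanol after finishing their glucose, possibly because protein synthesis is then limited.

A glucocorticoid can be misjudged too. It prompts purified adult rat insulin-producing cells to divide when started within three days, but can fail after a week of serum-free culture. The reason is unknown. Both responses depend on what came beforehand.

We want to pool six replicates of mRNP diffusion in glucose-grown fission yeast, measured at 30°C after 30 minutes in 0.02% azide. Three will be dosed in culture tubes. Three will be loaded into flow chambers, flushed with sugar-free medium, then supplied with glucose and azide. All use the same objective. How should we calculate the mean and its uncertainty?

These supposed repeats differ just before the challenge, and physiology can lag behind a change of surroundings.

| Case | Earlier experience | Challenge |
|---|---|---|
| Promoter | Glucose exhaustion | Ethanol |
| Rat cells | Days without serum | Glucocorticoid |
| Fission yeast | Sugar-free flush | Azide |

If the flush protects these cells, pooling will blend two responses and pass off a systematic gap as noise.

In budding yeast, direct azide addition lowers mRNP diffusion by about 60%, against about 30% after washing, probably because the cytosol acidifies more. For fission yeast and flow chambers, this is only a suspicion. Split each of several cultures between the two routes, with matching azide-free controls, and measure diffusion and cytosolic pH. Carry-over should show as consistently weaker slowing after the flush. Until that is settled, report each route separately, or run all six replicates by one route.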